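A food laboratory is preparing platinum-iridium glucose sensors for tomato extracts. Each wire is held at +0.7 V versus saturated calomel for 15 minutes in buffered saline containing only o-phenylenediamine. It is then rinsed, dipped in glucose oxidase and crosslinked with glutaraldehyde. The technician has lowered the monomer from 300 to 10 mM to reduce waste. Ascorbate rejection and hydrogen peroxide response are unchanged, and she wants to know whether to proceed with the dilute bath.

The answer follows from where each current comes from.

Glucose oxidase turns glucose and oxygen into products that include hydrogen peroxide, which the metal oxidizes. Because the enzyme saturates, the current density follows J = Jmax/(1 + KM/[glucose]). At low glucose this reduces to J ≈ (Jmax/KM) × [glucose]. Jmax reflects both the amount of active enzyme and how efficiently its peroxide is detected.

Ascorbate needs no enzyme. Its current equals the bare wire's current multiplied by the film's permeability, P. Relative interference at low glucose is therefore approximately P × Jbare/((Jmax/KM) × [glucose]).

Monomer concentration could enter this expression through P, through peroxide detection or through enzyme loading. The film seals itself even at a few millimolar, so P changes little. Loading is the concern when the enzyme is trapped while the polymer grows. Dilute monomer can then cut sensitivity by tens of times behind an intact barrier, although laboratories differ on this and it needs checking against a 300 mM control.

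Here, the polymer grows in a bath without enzyme, and the enzyme is crosslinked on afterward. Loading is set by that later step, so there is no entrapment for dilution to impair. The other two terms have been measured and are unchanged. The technician can proceed with 10 mM and her ordinary calibration.

1. She measures 1 mM ascorbate before and after coating and divides coated by bare current, expecting a few tenths of a percent or less.
2. She applies the enzyme as usual, calibrates several sensors toward glucose saturation, and fits Jmax and KM.
3. She divides each glucose slope by its peroxide slope to track the consistency of the enzyme layer.
4. She confirms that ascorbate current is small beside glucose current at the concentrations in the extracts.
5. She reads the extracts from the calibration curves and corrects for dilution.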